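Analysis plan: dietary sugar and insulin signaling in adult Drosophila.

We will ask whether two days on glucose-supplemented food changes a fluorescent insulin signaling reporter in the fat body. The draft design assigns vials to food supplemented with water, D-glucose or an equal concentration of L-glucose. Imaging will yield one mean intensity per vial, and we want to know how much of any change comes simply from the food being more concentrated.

We will add equimolar sorbitol as a fourth diet, starting with the first batch. L-glucose tests the need for metabolism, but it retains glucose's chemical reactivity and may move the reporter itself. Treating it as purely osmotic could subtract away a real sugar response.

With vials as replicates, we will divide the total change, D-glucose minus water, into three contrasts, each with a 95% confidence interval:

- Sorbitol minus water estimates the osmotic part.
- L-glucose minus sorbitol estimates the nonosmotic part common to both glucoses.
- D-glucose minus L-glucose estimates the part requiring metabolism or stereospecific recognition.

This division assumes additive effects and comparable osmotic loads.

Equal responses to the two glucoses will not, by themselves, be called osmotic. We will favor osmolarity if sorbitol reproduces the change, and a metabolism-independent glucose effect if sorbitol stays near baseline and each glucose differs directly from it. An ambiguous sorbitol result will prompt a repeat with a chemically unrelated osmolyte.

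Evidence for L-glucose activity is limited and varies by readout, so these contrasts must establish it for our flies.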